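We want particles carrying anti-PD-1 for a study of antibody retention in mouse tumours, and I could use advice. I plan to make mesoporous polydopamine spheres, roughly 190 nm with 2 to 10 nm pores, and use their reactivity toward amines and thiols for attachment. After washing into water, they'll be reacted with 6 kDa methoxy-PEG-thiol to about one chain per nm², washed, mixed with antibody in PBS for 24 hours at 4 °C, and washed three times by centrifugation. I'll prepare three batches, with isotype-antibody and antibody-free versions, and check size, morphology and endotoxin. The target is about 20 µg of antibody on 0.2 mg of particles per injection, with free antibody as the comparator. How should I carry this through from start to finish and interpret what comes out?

If I imagine this failing despite good size, morphology and endotoxin results, I arrive at the loading step, because none of those checks shows that antibody is attached. The isotype particles could be equally empty.

How likely is that? A 6 kDa PEG coil spans roughly 6 nm, so chains spaced 1 nm apart form a dense, protein-repelling brush. The thiols also consume reactive sites, and the methoxy ends offer no attachment. IgG is roughly 10 to 15 nm across, so the pores offer little refuge. I estimate an outer area of roughly 25 m²/g, which at 2 to 4 mg of IgG per m² holds 10 to 20 µg on 0.2 mg of particles. The target therefore needs about a full monolayer even on bare spheres. After this PEG treatment, I expect most antibody to leave in the supernatant and washes.

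My second concern is that whatever remains may be loosely held and come off in serum, so tracking particles could suggest retention after the antibody has gone.

I'd change the coupling before making three batches. I would either attach antibody to bare particles at about pH 8 to 8.5 and then backfill with PEG, or include thiol-PEG-azide and couple DBCO-modified antibody to its tips. In a pilot alongside the original recipe, I'd measure antibody in the input, supernatant and every wash by IgG ELISA, with a particle-free tube to account for losses. Polydopamine interferes with BCA assays and quenches fluorescence, so I'd avoid those on particles. Next I'd confirm PD-1 binding against the isotype version, measure release in serum at 37 °C, and run the planned quality checks. I'd match free antibody to the measured dose, accepting that 20 µg may need more particles, and follow tumour retention by the same injection route, ideally with radiolabelled antibody. Slower loss of the injected fraction would then support improved retention, whereas low tumour antibody with the original recipe would most likely reflect failed loading.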